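Dear student,

When does a necessary stabiliser seem optional? Non-replicating HIV particles, opened with a little of the pore-forming peptide melittin, keep making DNA without added IP6, a molecule that steadies their protein shell. At higher doses the need shows. Possibly leftover membrane supports the shell, though the evidence is thin.

The general possibility is that something overlooked goes on doing the job of whatever you took away.

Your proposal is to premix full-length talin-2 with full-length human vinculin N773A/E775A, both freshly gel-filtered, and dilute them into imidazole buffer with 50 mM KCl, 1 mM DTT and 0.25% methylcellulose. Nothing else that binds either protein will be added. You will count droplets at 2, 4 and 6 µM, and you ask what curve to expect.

You are also withdrawing a single support and trusting a structure to give way. Your mutations weaken one contact between vinculin's head and tail, much as omitting IP6 removes one prop. A second contact remains, and unlike the leftover membrane, its role is established. Expect a curve lying essentially at zero. It would be easy to infer that the contact you mutated doesn't restrain condensation, although it does.

The remedies differ, because you have no melittin-like reagent to turn up. You must mutate the second contact. Add K944Q, R945Q and K1061Q to your N773A/E775A construct, since only with both contacts disrupted will vinculin condense closed talin-2 unaided. Keep it full-length, as the talin-binding D1 piece yields no droplets. Then run your series, measuring total droplet volume at one hour. Include a version that also carries A50I, which blocks talin binding and should abolish the droplets.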